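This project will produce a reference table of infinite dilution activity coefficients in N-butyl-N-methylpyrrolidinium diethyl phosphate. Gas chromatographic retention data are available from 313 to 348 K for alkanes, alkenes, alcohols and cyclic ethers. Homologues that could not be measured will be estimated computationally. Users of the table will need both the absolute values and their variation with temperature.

The COSMO-RS level will be selected separately for each solute family, with inexpensive BP-SVP-AM1 compared alongside BP-TZVP and BP-TZVPD-FINE. Adopting FINE throughout would risk roughly tenfold overestimates for alkanes and severalfold ones for alkenes. We anticipate that BP-SVP-AM1 will fit hydrocarbons best while underpredicting them, that BP-TZVP will underpredict further, and that FINE will suit alcohols and ethers. Evidence across laboratories is inconsistent, so our retention data will test these expectations.

All species will be generated at the level belonging to each parametrization. Outputs based on separate ions will be multiplied by 0.5 unless already converted to ion pairs.

For every measured point, we will compute d = ln(predicted/measured). Each family will be assigned the level minimizing √mean(d²), with mean(d) reported as its bias. Percentage error will not decide, because underestimates cannot exceed 100% and are therefore favored. Neither will rank correlation, which can remain excellent despite tenfold errors.

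Slopes of ln γ∞ against 1/T will be checked separately for incorrect signs. Measured values will take precedence in the table.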